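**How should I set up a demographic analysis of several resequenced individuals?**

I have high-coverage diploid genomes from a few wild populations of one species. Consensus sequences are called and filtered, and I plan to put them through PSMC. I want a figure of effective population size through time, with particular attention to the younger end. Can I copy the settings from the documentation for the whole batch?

**Best answer**

These curves arise from the spacing of heterozygous sites, from which PSMC fits one size per time interval. Few coalescent events inform the youngest intervals, and one estimate can shoot upward, imitating a boom and crash. Splitting the first interval cures this in some genomes and causes it in others, even within a species, so one batch setting may spoil some curves.

Fit every individual three times, changing only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The unsplit run is essential because both split runs can share an artifact.

Overlay the fits and keep, for each individual, the one with the least extreme single-interval spike. If all are clean, keep the unsplit fit. If all spike, call that period unresolved. Do not penalize rises spanning several intervals.

Check that the older history agrees, bootstrap with each chosen pattern, and report your choices alongside the alternatives. Smoothness does not prove accuracy, so compare the younger end with SMC++, and leave roughly the last thousand generations of the PSMC curve uninterpreted.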